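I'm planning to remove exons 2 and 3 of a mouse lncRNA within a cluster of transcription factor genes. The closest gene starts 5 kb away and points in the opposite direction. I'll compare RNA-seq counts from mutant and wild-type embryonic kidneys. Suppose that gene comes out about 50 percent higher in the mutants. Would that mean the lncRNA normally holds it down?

Only 5 kb separates these genes, and pointing away from each other doesn't guarantee protection. With the two-exon Hotair deletion, a normally short opposite-strand RNA extends to the divergent Hoxc11. That probably happens because termination signals go while an unannotated promoter stays. My allele might do something similar, and the count table would look just like lost repression. I need to see what is transcribed between the genes.

First, I'll collect kidneys matched for stage, dissection and linked genetic background. I'll make stranded, rRNA-depleted libraries, since polyA selection could lose an unstable or non-polyadenylated extension.

Next comes the essential part, which is plotting uniquely mapped coverage on each strand through both flanking genes, in both genotypes. On the wild-type tracks I'll mark every start and end, including faint RNAs missing from the annotation. Anything that begins outside my deletion and finishes within it gets flagged. In the mutant, does it drop to background before the neighbor?

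Then I'll compare normalized counts by strand in windows that both alleles retain, especially from each breakpoint to its neighboring gene. If there is extra signal, I'll assemble the mutant reads de novo and use strand-specific RT-PCR to confirm that one transcript crosses the deletion and reaches the gene.

If sufficiently deep data show no extension, I can regard readthrough as unlikely, though I would still have to distinguish loss of the RNA from loss of a DNA element.

If an extension does arrive, it becomes a candidate cause alongside those two. My first experiment would be to put a terminator back and ask whether the extension and the rise both vanish. In the meantime I'd write that this allele raises the neighbor's RNA in embryonic kidney, and leave the lncRNA's normal function unresolved.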